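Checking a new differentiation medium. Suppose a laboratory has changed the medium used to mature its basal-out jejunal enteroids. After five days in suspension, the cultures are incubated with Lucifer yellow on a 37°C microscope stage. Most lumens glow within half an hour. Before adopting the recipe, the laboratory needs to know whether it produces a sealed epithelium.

Glowing lumens do not establish leakage, because healthy enteroids can pump this dye inward, probably through apical BCRP. Judge the seal by retention. Load with 100 µM dye for about 30 minutes at 37°C, then track the lumen-to-bath intensity ratio for 90 minutes with calcium present, dividing by its end-of-loading value. Finally, add EDTA in excess of the divalent cations. A sealed enteroid holds its signal beforehand and dims sharply within 30 minutes afterward. Reports of accumulation are few and inconsistent, so verify it first in cultures grown in the established medium.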